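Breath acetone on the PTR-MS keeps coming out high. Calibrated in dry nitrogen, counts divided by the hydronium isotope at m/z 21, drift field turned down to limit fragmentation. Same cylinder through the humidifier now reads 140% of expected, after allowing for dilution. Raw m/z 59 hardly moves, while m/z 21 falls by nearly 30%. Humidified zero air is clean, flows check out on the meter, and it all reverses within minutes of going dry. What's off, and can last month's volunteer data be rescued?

Your normalization is almost certainly the problem. At low drift field, humidity converts much of the hydronium into its water cluster at m/z 37. That cluster also protonates acetone efficiently, so m/z 59 barely changes, but m/z 21 counts only the bare hydronium. Dividing by a signal that has fallen to about 71% gives your 140%.

Normalize instead to the sum of both reagent ions, using about 500 times m/z 21 plus X times m/z 37. If m/z 37 saturates the detector, use about 250 times m/z 39. X allows for differences in transmission and reactivity, so determine it on your instrument. Run a fixed acetone concentration at four or five humidities, from dry up to breath level, and choose the X that makes the response flat. Seeing m/z 37 rise as 21 falls confirms the diagnosis. Watch m/z 55 too, and include it if it is substantial.

For future work, raising E/N to around 120 to 140 Td will suppress clustering, and acetone fragments little there. If other analytes need the low field, keep it and calibrate at breath humidity. Either way, heat the inlet to about 60 °C or above to prevent condensation.

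Last month's data can very probably be rescued, but do the humidity series at the old settings before changing anything. If you recorded m/z 37 or 39, reprocess both the calibrations and the breath samples with the new denominator. If you did not, use the fall in m/z 21 from that day's dry value as a humidity indicator and read the correction from your series. Alternatively, since raw m/z 59 is nearly independent of humidity, apply the dry calibration in raw counts, provided source output was stable between calibration and sampling.

Avoid simply dividing everything by 1.4, because breath saturated near 34 °C is probably wetter than your humidifier output. If only final concentrations survive, a correction measured at breath humidity is still possible, but report those values as approximate.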